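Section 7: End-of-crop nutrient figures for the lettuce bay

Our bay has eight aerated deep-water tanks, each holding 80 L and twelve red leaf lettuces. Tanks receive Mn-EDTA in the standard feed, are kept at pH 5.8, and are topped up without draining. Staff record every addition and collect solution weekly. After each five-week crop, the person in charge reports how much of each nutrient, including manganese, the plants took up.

Base the manganese figure on harvested tissue. The portion that disappears from solution without appearing in plants varies from nothing to over half, even under our conditions and with other nutrients fully recovered.

1. Assay the fresh feed and total all inputs, including the first fill, top-ups and pH adjusters. The recipe may not match what was delivered.

2. Measure the final volume and concentration in each tank. Their product is the amount left dissolved.

3. Separate young leaves, mature leaves and roots. Older foliage can carry two to six times the manganese concentration of new growth, so sampling only the center understates uptake. Always include roots, because they may contain far too little to explain a gap.

4. Dry, weigh and analyze every fraction. Published concentrations vary severalfold and cannot stand in for ours.

5. Multiply dry mass (kg) by concentration (mg/kg) for each fraction, and report the sum as uptake. This step matters most, since using solution loss instead could double the answer or worse.

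6. Calculate recovery as (uptake + amount left dissolved) / total input. Do this for several elements and repeat it across crops, so that handling errors can be told apart from a manganese loss.

7. Interpret the pattern. If everything is off together, recheck volumes and drying, which affect all elements. If one element exceeds 110%, look for excess in the fresh feed. If most reach 90 to 110% and manganese is low, enter the difference as "unaccounted for," because its fate is not established. Analyzing an acid rinse of the tank may help locate it.

8. If no tissue was analyzed, label input minus the amount left dissolved as "upper bound on uptake." Never subtract a standard percentage, because the gap differs too much between systems.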